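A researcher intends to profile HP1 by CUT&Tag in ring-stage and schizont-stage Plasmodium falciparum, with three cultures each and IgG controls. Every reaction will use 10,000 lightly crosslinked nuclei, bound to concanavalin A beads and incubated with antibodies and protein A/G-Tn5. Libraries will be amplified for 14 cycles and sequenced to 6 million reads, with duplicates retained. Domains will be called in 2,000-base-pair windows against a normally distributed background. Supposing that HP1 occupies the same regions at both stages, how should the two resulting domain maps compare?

The main thing I would weigh is whether 10,000 nuclei provide enough independent fragments. With a 23 Mb haploid genome, that is only about a quarter of a nanogram of DNA, and some will be lost on handling. Retained duplicates could then make a few chance fragments look like enrichment. However, each locus still starts with about 10,000 copies, and HP1 densely covers domains that typically span tens of kilobases. Even if only 1% of copies yielded a fragment in a given heterochromatic window, you would have roughly 100 independent fragments there. Losses would have to be severe to erase a run of such windows.

Depth is also ample. Six million reads across about 11,500 windows average roughly 500 per window, with far more in HP1 domains. Duplicates make the background noisier than those counts imply, and a normal distribution is only an approximation, so isolated windows may cross the threshold. That should affect edges and weak islands much more than the large domains.

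The stages could also differ in effective input, since a schizont contains many nuclei and a ring only one. You are matching nuclei rather than parasites, which removes most of that difference. Any remaining difference in DNA content or recovery would mainly change library complexity and contrast, and each sample is called against its own background.

You should therefore get essentially the same map at both stages, with matching subtelomeric domains and internal islands, and low signal elsewhere. Expect some boundaries to shift by a window or two and a few marginal calls to vary, about as much as they do between cultures of the same stage. The design is adequate for comparing where the domains lie.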